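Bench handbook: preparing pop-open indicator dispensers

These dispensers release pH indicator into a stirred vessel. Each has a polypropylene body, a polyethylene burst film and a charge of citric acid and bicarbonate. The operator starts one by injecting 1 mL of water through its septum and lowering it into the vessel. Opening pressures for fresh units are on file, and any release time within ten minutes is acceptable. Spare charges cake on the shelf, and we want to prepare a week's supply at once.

Drying the acid costs burst pressure when it slows gas production behind a wet gelatin outlet that is weakening. Polyethylene keeps its strength in water, so ordinary drying is appropriate here.

1. Vacuum-dry the acid to constant mass, because moisture lets the charge react early.
2. Mix and pack it in dry air, using airtight pouches to keep moisture from returning.
3. Inject the usual 1 mL at use, which supplies ample water for the reaction.
4. Fire a few stored units to confirm that pressure and release time meet specification.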